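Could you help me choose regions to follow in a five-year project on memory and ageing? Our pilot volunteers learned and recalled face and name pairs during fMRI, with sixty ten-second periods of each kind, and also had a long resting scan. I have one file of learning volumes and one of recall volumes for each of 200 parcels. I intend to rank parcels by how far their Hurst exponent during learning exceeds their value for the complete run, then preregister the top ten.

That ranking could fill your shortlist with the parcels most affected by file preparation. Concatenating short task periods ordinarily inflates the exponent towards that of segmented rest. Strongly engaged parcels may show no increase, so you could discard the very ones you want.

Rebuild the scores before selecting anything. Confirm that your task periods begin at stimulus onset and remain in order. Give each volunteer a reference of sixty shuffled ten-second resting segments. Put all three files through identical detrended fluctuation analysis: accumulate deviations from the mean, remove second-order trends in windows of width s, and record the root-mean-square remainder F(s). After averaging F across sessions, estimate H as its slope against s on logarithmic axes, within a small-scale band that is straight for every condition.

For each parcel, calculate learning minus segmented rest and learning minus recall. Shortlist large differences in either direction, and resample volunteers to see whether the ranking holds. Preregister the segment length and fitting band too, and describe the outcome as a comparative measure of short-scale dynamics.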